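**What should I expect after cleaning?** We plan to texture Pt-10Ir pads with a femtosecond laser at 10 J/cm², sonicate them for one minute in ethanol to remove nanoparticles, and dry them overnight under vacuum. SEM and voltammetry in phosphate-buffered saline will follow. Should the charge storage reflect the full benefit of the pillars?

**Best answer.** Leftover ethanol is the usual worry in platinum voltammetry, but overnight vacuum drying should deal with that.

I would look at the removal step, which your texture has to survive. Such treatments often reach past their target, while whatever withstands them reassures you. When a protease is used to shave proteins off leaky bacteria, it also digests internal ones, yet an anchored control can survive, possibly because it is harder to reach.

Your surviving pillars will offer the same false comfort, so expect convincing images and understated performance. At this fluence, a minute of sonication can snap off texture in pieces as large as 5–10 µm, reducing charge storage and capacitance.

Use a CO₂-snow jet at about 30° to the stage. It gives similar stability and generally keeps more performance, though it still removes pieces up to 2–4 µm. Photograph the same locations before and after spraying, and adopt the mildest setting that clears the nanoparticles.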